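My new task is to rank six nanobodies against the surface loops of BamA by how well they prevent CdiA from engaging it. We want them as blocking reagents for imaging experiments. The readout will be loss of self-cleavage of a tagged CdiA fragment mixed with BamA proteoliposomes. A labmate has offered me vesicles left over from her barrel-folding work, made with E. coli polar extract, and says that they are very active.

I need cleavage before I can block it, and her vesicles will probably give none. They are good at folding barrels, but CdiA apparently just docks on BamA and inserts itself, with its own lipid requirements. I will make fresh ones from DMPC, the best of the saturated C10–C14 phosphatidylcholines that allow cleavage. Background should be tolerable, at around a tenth without BamA against well over half with it. That expectation comes from a single fragment, so I will check mine with empty and BamA-containing DMPC for four hours at 25 °C before adding nanobodies.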